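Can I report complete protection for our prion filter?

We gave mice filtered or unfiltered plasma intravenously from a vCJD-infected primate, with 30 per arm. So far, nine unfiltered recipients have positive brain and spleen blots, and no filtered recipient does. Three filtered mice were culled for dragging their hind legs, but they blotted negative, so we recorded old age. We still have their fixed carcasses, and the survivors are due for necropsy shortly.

Results like these can arise when infection from blood takes a form that blots cannot see. Abnormal prion protein may lie solely in the spinal cord, or remain undetectable despite transmissible neurological disease. Plasma appears to favour these outcomes, so your three weak mice could be breakthroughs.

Retrieve their cords and run prion protein immunohistochemistry at cervical, thoracic and lumbar levels. Do likewise throughout both arms, including healthy survivors, which can carry silent deposits. Stain brain and spleen too, validating the procedure on positive and aged negative cord. Read spongiform change blind against equally old mice given uninfected plasma.

A positive blot or specific deposit means infected. Unexplained weakness or excess lesions without either means suspected, so exclude other causes and consider bioassay of frozen brain. Reserve "no infection detected" for fully examined mice with none of these findings.

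Present 1 − (filtered attack rate / unfiltered attack rate) with confidence limits for blot-positive, all infected, and infected plus suspected animals. The supporting evidence is narrow, and only this rescoring will show whether your filter's protection holds.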